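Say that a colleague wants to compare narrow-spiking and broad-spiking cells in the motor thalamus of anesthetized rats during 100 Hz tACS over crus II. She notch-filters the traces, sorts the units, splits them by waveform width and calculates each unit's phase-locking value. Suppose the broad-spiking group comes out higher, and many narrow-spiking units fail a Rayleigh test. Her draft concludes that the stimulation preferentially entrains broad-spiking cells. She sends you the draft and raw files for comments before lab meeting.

The whole comparison is made at 100 Hz, where roughly three quarters of responsive thalamic cells in this preparation can be expected to fire at two phases about 180° apart. Her measure lets those peaks cancel. Equal peaks score near zero however sharp they are, and a 2:1 split leaves only a third of the score. Her group difference could therefore reflect how evenly cells divide their spikes between peaks. The Rayleigh test shares this weakness, as would pairwise phase consistency.

I would ask her to redo the analysis as follows.

First, she should return to the raw traces and replace the notch, which leaves stimulus harmonics behind. She can subtract a moving 40-cycle average, then detect and sort the spikes again.

Next comes the change that matters most. For each unit, she should plot a histogram of its N spike phases θ and calculate PLV2 = |mean(exp(2iθ))| beside her existing PLV1 = |mean(exp(iθ))|. Multiplying the phases by two puts opposite peaks in the same place. A reasonable, conservative criterion for responsiveness is that the higher of the two exceeds 4.2/√N.

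Among units that pass, those with a higher PLV1 keep that score. Those with a higher PLV2 need their waveforms and residual artifact inspected across phases, since contamination or lost spikes can also give a two-peaked histogram. Clean units take PLV2 and are called bimodal, while contaminated ones go back for better artifact removal and rescoring. Units that pass on neither score are reported as showing no detected entrainment at their spike count.

Finally, she should compare the two waveform classes on the fraction responsive, the fraction bimodal and the strength of locking, showing both scores and the spike counts. She should take the claim of preferential entrainment out of the draft for now and write her conclusion from that comparison.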